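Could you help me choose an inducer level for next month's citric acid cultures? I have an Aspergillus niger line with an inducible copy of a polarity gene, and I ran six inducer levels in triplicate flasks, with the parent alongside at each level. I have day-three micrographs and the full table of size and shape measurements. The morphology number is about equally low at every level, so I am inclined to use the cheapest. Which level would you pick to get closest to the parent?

Flat scores can arise when healthy hyphae reappear in tufts while pellets become rounder. Morphology number is approximately (solidity/aspect ratio)^1.5, so the rougher edge offsets the better proportions.

Before choosing on cost, plot each measurement separately, using flasks as replicates. Pick the level nearest its matched parent in diameter, aspect ratio and percentage of fungal area in pellets. If solidity drops, open the micrographs and distinguish new growth from damage or bad outlines before penalising that level. Evidence for the tuft explanation is thin, so confirm it in your line.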